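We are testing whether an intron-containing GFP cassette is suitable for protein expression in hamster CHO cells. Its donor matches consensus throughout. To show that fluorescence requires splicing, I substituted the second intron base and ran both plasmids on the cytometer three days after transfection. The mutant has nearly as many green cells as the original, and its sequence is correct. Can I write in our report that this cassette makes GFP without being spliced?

That conclusion would mistake a donor that probably still works for a dead one. In a transfected reporter with consensus flanks, one substitution at either of the first two intron positions can leave the positive fraction close to the parent's. The flanks probably keep U1 bound, and abundant plasmid lets partial splicing supply enough GFP to cross your gate.

Repeat the test with two hits. Change both donor bases for your main negative control. As a second control, combine your existing substitution with an altered flank, preferably intron positions three to six so that the coding sequence stays intact. Run these beside the parent, your single mutant and a marker-only sample, using the same transfection marker and gates throughout. Record intensity as well as percent positive.

If the two-hit constructs fall to background, that supports splicing-dependent fluorescence. This pattern is known from only one intron in human and mouse cells, so your hamster cells need the check. Sequence RT-PCR products before stating which junction the single mutant uses.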